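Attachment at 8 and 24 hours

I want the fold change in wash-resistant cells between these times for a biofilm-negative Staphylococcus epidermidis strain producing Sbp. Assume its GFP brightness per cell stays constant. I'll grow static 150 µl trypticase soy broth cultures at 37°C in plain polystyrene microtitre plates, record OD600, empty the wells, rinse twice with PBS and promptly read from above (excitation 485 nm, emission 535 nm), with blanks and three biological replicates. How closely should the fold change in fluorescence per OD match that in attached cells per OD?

A plate reader illuminates the well and collects a fixed fraction of the light emitted by GFP. With constant brightness per cell, each cell adds the same amount of signal, provided that cells do not shade one another and the detector is not saturated.

Could cells packed on the bottom break that proportionality? They would need to form a deposit thick enough to absorb or scatter away a substantial share of the light. A biofilm-negative strain rinsed twice leaves scattered cells, small clusters or at most a few layers, each roughly a micrometre deep. Light passes through so little material almost undiminished, and reading from above involves no turbid culture because you have removed it. The rinses also remove most of the fluorescent broth. Shading is therefore too small to matter at either time.

The fold change in fluorescence per OD should closely match the fold change in attached cells per OD, within ordinary replicate scatter. The same OD readings appear in both quantities, so they cannot create a disagreement, and the fluorescence per cell cancels when you divide one time point by the other.

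Subtract the fluorescence of identically rinsed medium-only wells, subtract the broth blank from each OD, and calculate (F24/OD24)/(F8/OD8) for each biological replicate. Use the same fixed gain at both times, with readings above the blank and within the detector's range. For example, if corrected fluorescence rises from 1,000 to 6,000 while OD rises from 0.5 to 1.0, wash-resistant cells per OD have risen threefold. Report the geometric mean of your three ratios along with the individual values.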